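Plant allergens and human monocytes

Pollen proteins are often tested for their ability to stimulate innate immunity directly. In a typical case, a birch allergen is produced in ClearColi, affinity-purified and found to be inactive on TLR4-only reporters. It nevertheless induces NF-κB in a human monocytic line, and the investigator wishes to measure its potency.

Bacterial contaminants, probably lipoproteins, can produce this response without engaging TLR4. Before estimating potency, mix each milligram of allergen with 200 µl of washed polymyxin B resin for 8 hours at room temperature. These conditions are provisional, so check recovery. Compare treated and untreated allergen at equal concentrations on THP-1 reporters supplemented with TLR4, MD2 and CD14, aiming for buffer-level signal. Cells with little CD14 may respond weakly to the contaminants despite detecting synthetic lipopeptides readily. Confirm any surviving activity with mammalian-expressed allergen.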